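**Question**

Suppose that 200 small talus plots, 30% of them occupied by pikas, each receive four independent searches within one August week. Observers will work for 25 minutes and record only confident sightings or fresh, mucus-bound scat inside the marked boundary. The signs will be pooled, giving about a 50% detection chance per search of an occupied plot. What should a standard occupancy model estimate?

**Model answer**

Occupancy could change between searches, but one week leaves little time for that.

Many empty plots are being examined repeatedly, with all positives believed. Such designs can turn infrequent errors into a large surplus, much as DNA reads assigned to the wrong repeat fill a plant genome with false variants. Pika surveys suffer when loose old scat is judged fresh or outside calls are placed inside. They then need true and false detection rates for each sign, anchored by unambiguous observations.

That inflation requires records that an empty plot can generate. Here, calls and loose pellets never enter the data, and both accepted signs confirm current presence. Only missed detections remain, which the standard model handles.

Four searches should find about 94% of the 60 occupied plots, or roughly 56. Fit the pooled model as planned, and expect about 30%, within sampling error.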